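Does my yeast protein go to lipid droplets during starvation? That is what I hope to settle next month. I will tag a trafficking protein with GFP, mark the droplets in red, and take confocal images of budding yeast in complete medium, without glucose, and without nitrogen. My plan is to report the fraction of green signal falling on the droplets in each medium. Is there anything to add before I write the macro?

Best answer: Let the images choose the score, separately for each medium. Your fraction gives no credit to protein that gathers just outside a droplet. In fixed human cells treated with CCCP, overexpressed RalA forms puncta beside mitochondria, and practical experience is that overlap scores miss them. Whether your yeast protein does likewise is an open question, so look for it.

Inspect each condition and plot both channels along lines drawn through droplets and neighbouring green spots. Coincident peaks suit your overlap fraction. Offset peaks call for a proximity index:

1. Median-filter, top-hat-filter and threshold each channel, then average the two binary masks.
2. Slide a window over the result, starting with 64 × 64 pixels.
3. In each window, multiply the mean nonzero value by the smaller of the green/red and red/green mask ratios.
4. Average the nonzero window scores per image.

Use random fields from independent cultures. For any starvation medium with offset peaks, run this index on both starved and fed cells, and report a rise as relocalization near droplets.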